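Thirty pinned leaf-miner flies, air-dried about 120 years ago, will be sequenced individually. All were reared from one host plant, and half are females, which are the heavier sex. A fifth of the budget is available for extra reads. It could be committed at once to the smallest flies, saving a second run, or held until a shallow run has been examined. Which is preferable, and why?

Committing the money at once uses original size to predict the quality of material that dried passively. Yet size may also govern how long such material stays wet enough to break down. The specimen that began with least can then end up best preserved.

Here the extra reads would go mostly to males, which may not need them. Nothing would be left for females with poor coverage, and recoverable genomes would be lost.

The reserve should be held. In pinned Drosophila of similar age, males weighing only 1 mg can give good genomes while the larger females account for most weak ones, perhaps because they dry more slowly. The evidence across laboratories is inconsistent, and leaf miners need their own check.

Provisionally allow for five to eight weak females and one or two weak males, borrowing the Drosophila planning rates of one third to one half and one tenth. Use the shallow run to compare insert length, mapped fraction and duplication by sex, and adjust those figures. After full sequencing, spend the reserve on genomes under 10× depth or 80% breadth whose libraries are not yet exhausted.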